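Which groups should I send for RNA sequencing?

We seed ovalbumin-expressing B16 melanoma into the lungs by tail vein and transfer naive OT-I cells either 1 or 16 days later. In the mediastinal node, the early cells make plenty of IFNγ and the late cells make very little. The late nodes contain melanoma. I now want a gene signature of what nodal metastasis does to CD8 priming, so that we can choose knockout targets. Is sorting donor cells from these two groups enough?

No. Your groups differ in time since injection as well as invasion. The strong day 1 response is probably an injection artifact, perhaps from dying cells activating antigen-presenting cells. Within about a week, small lung nodules still activate naive CD8 cells in tumor-free nodes, but few of those cells acquire IFNγ production, even if the tumor is not progressing. Your signature could therefore have little to do with metastasis.

Before sequencing, do the following.

1. Most importantly, add recipients with established nodules and clear nodes, starting around day 7. Keep day 1 as a positive control, include unchallenged mice, and use identical transfer-to-harvest intervals.
2. Add a stable, noninvasive line expressing ovalbumin, because B16 may reach the node during the assay.
3. Check nodes on transfer and harvest days by qPCR for a melanoma transcript relative to a housekeeping gene. Set the threshold with unchallenged nodes, test sensitivity by spiking in 1 to 1,000 tumor cells, and confirm by culture outgrowth.
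4. Stain CD69 at 24 hours. In parallel mice, stain intracellular IFNγ five days after transfer, following five hours with peptide.
5. Confirm division by dye dilution, and check IL-4, IL-5, IL-9, IL-10 and IL-17 for alternative fates. Normal CD69 with little IFNγ suggests incomplete differentiation. Ignorance requires baseline CD69 too.

If the defect appears in nodes that stay clear, invasion is not required. To look for anything invasion adds, sequence donor cells from invaded and clear nodes of mice with established tumors, matching tumor age as closely as possible.

The evidence comes from a narrow set of models, and results vary among labs and antigens, so run this as a flow cytometry pilot before paying for libraries.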